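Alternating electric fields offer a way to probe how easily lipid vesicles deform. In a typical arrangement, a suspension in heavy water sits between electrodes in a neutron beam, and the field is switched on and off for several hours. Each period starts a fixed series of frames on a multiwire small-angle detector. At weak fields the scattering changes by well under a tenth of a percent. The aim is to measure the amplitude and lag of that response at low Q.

At this sensitivity, the experiment needs a solvent run that is just as time-resolved as the vesicle run. The reason is that detector response can itself cycle with the frames, by something like 7 × 10⁻⁴ in each pixel, with successive rows out of phase. Where stray beam lights a few pixels, the pattern fails to cancel. It passes for a change in transmission and extends along the wires into the small-angle data. Simply removing the time average preserves all of this, and dividing by a beam spot distributes it further.

Therefore, minimize stray beam and leave spot normalization out. Measure the solvent with the same switching, trigger, frames, geometry and beamstop, to comparable statistics. For each commonly scaled run, subtract the cycle mean to get Z, and sum over the M frames k to obtain C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Subtract both solvent coefficients from the vesicle coefficients. The corrected amplitude is √(C² + S²), and the phase is atan2(S,C).

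The effect's size is poorly known across instruments. Repeating the solvent run checks both its magnitude and its stability.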